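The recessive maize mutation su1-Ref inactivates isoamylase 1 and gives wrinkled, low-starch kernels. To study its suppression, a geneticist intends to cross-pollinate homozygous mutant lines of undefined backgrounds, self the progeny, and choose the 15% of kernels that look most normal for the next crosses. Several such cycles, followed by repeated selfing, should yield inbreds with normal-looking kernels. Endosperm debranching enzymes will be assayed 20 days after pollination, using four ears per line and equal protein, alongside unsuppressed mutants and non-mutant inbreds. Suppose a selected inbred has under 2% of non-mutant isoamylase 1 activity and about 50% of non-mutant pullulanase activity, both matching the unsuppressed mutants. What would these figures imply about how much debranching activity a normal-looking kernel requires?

My first thought is that selecting plump kernels would efficiently enrich any functional Su1 allele brought in by stray pollen. But if there were no suppression, only contamination, I would see substantial isoamylase 1 activity, even in heterozygous endosperm. Under 2%, matching the unsuppressed mutants, effectively dismisses that explanation.

Could the assay be hiding restored activity? It responds to enzyme that survives extraction, and the non-mutant controls show that normal isoamylase 1 does. Other hydrolases would tend to add signal. A fragile residual enzyme, another isoform such as isoamylase 3, or activity at another stage could escape measurement, so I can't equate these figures with total debranching in vivo. However, nothing here suggests that any of these has increased.

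I would conclude that, in this selected background, a normal-looking kernel can form with almost no measurable isoamylase 1 and about half the usual pullulanase at 20 days after pollination. Because wrinkled mutants have the same activities, suppression most likely works through other modifiers without restoring either enzyme. The figures set no universal minimum and don't show that debranching is dispensable, since the remaining pullulanase may be needed. Whether the starch itself is normal would require starch and phytoglycogen measurements.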